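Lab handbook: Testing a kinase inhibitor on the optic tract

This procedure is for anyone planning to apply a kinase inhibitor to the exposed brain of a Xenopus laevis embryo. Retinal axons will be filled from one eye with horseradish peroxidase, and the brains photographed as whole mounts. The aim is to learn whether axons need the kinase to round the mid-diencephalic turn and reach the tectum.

1. Treat at stage 33/34, before axons reach the turn. Allow roughly 15–30 brains per group, including solvent-only controls, so that surgery and solvent are accounted for.

2. Bulk-label at stage 40, when control axons have reached the tectum.

3. Fix landmarks, tract edges and the end of the measured region on pilot controls, then blind the lateral images. This keeps expectations from shifting the boundaries.

4. Record the usual scores, but withhold a verdict. Disrupted signaling can stop many axons at the turn while others arrive. Arrival and misrouting scores can pass that brain, and angle or length may too if they describe only the successful axons.

5. Measure W1 at the turn, perpendicular to the tract, and W2, the greatest width beyond it. Enter zero for W2 if nothing passes. Count tracts that never reach the turn separately, since they have no W1.

6. Calculate W2/W1 for every well-filled brain, including those with an innervated tectum, and compare with controls. This is the essential step, because a normal tract is about equally wide at both places, whereas partial stalling roughly halves the width beyond the turn. The ratio does not count stalled axons, and it is unsuitable for sparse labeling or branching tracts.

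7. Inspect each width and record bundling. Spreading at the turn lowers the ratio, and spreading beyond it can conceal a stall. Keep angle and misrouting scores for wrong turns.

8. If W2 is smaller and axons end at the turn, examine a later stage. The pattern points to stalling, but delayed axons can look similar and then catch up.

9. To locate the effect, electroporate a dominant-negative or control construct into the brain at stage 28, sparing the eye. Narrowing shows that inhibition in brain tissue is sufficient, although the bath drug could also act directly on axons.

Record a treatment as normal only when the widths, their ratio and the usual scores all agree with controls.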